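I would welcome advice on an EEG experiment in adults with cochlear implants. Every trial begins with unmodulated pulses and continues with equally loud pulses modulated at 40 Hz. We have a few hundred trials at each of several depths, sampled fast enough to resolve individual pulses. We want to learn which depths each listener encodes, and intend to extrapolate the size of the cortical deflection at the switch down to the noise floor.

Analyze the sustained 40-Hz response in those same trials instead. The deflection usually appears only at full depth, although shallower modulation is still encoded, so extrapolating it understates sensitivity or fails altogether.

Interpolate over the pulse artifacts at the opposite mastoid, then verify a neural origin with full-depth runs at 34, 37, 40 and 43 Hz. Phase lag should rise about 11–18° per hertz, meaning a delay of 30–50 ms, whereas artifact stays flat. In listeners who pass, run Hotelling's T² on the 40-Hz Fourier coefficients. The shallowest significant depth bounds the encoding threshold from above.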